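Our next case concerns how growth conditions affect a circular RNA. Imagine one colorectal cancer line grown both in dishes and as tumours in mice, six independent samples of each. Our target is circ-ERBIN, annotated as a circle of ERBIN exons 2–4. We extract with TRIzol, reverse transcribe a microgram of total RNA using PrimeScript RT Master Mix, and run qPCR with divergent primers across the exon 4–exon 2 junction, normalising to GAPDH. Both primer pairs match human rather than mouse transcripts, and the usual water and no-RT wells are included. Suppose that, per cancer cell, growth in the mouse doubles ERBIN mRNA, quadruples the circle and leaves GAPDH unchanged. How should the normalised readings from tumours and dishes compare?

We should find a normalised circ-ERBIN reading about four times higher in tumours than in dishes, corresponding to a ΔΔCt of about −2 with efficient amplification.

Our divergent primers face away from each other on linear ERBIN mRNA and give a product when exon 4 is joined to exon 2. We therefore follow the circle's fourfold rise, and the doubling of the messenger does not enter the calculation.

We might wonder about mouse stromal RNA, which makes up part of each tumour's microgram. Because both primer pairs are human-specific, it dilutes the circle and GAPDH equally. If half the RNA were mouse, both would come up about one cycle later, leaving their difference unchanged. Since GAPDH per cancer cell is constant, our ratio tracks circles per cancer cell.

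With the water and no-RT wells blank and the dish mean set to 1, we expect the six tumours to scatter around 4.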